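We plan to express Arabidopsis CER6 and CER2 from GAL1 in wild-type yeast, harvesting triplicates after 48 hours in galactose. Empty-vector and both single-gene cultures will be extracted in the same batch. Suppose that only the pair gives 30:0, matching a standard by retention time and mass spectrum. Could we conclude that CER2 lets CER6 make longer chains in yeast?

Contamination with stray wax is the obvious objection, but that wouldn't single out the pair's replicates among controls extracted alongside them.

You are also using just one expression regime, which can understate what proteins can do. Maize pairs, for example, seem only to increase amounts under GAL1, yet make 30:0 with the constitutive GPD promoter and 72 hours in glucose. Why is unknown, but it makes GPD the starting point for maize.

That error arises when a longer product fails to appear and its absence is believed. Yours is an Arabidopsis pair, for which galactose induction works, and you are supposing that the product does appear. No result from another regime could take that peak away. So yes, run the induction as planned, and on that outcome report that CER2 enables extension to 30:0 with CER6 in yeast.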